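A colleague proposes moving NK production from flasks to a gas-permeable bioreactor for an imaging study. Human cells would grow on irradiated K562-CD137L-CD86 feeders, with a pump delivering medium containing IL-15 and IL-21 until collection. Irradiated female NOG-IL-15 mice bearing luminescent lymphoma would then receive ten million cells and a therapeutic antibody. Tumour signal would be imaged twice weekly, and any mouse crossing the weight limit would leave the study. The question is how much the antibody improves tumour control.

The pump schedule needs changing. Although continuous feeding supports expansion, it delivers the cells in a freshly stimulated state. NK cells taken directly from these feeders and cytokines cause temporary weight loss in irradiated NOG-IL-15 females within one to two days, severely with some donors. Here, that could remove animals before the imaging becomes informative.

A wash followed by a cytokine-free rest prevents the loss while preserving engraftment and antibody-dependent antitumour activity. It is the first thing to try for the bioreactor too. Two days before collection, stop the feed, wash the cells and resuspend them in medium lacking all cytokines. Simply switching off the pump would leave the old medium behind. Treat every donor alike, and dose by viable count.

Because the vessel is new and findings are not uniform across labs, test one batch first. Wash two halves, give cytokines back to one, and compare weight and blood NK counts after equal doses, alongside irradiation-only animals. Adopt the two-day rest for the imaging study unless it fails there.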